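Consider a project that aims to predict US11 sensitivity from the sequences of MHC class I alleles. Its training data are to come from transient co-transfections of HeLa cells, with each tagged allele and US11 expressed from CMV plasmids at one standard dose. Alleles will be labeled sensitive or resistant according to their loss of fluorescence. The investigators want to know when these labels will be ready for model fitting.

A predictor inherits the errors of its labels. CMV-driven class I molecules can remain largely intact although US11 binds them, so a single-dose screen can label sensitive alleles resistant. Cross-validation against those same labels will not expose the mistake.

Every apparent negative therefore needs retesting at lower expression. The allele is transfected at 100%, 20% and 5% of the standard dose, with and without constant US11, and promoterless filler keeps total DNA unchanged. A sensitive HLA-A serves as the positive control. Specific loss is 1 − S/C, where S and C are the fractions of signal remaining for the allele and for similarly tagged CD99. Loss that increases with dilution reveals masking, and the lowest reliably measured level becomes the default.

A resistant label requires persistently weak loss, reduced expression per cell, a degraded positive control and no US11-dependent turnover by pulse-chase. Alleles should also be compared at their levels in infected cells, since excess effector may conceal selectivity.

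Fit the model to verified labels, and withhold any negative supported only by the standard dose.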